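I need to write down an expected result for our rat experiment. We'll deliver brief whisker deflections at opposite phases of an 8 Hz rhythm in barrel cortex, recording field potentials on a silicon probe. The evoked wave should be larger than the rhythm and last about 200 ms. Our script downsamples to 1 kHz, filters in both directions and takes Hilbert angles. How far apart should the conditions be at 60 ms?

On paper both advance equally and stay opposite. But I'm sampling partway into a large response with a tool that also uses later data. Anything common to both conditions in that later stretch can drag their estimates together. Here the rest of the whisker response falls within the filter's span, so I suspect that we'll see well under 180°, and be tempted to blame the stimulator or announce a reset.

In human alpha with loud sounds, zero-phase estimates can narrow to about 40° by 60 ms while causal ones give about 170°, probably because the response leaks backward. I can't transfer those sizes to rats. Still, good onset phases won't exclude a collapse, and a collapse won't establish that we missed.

I'll predict possible convergence from the script, and add endpoint-corrected Hilbert estimates with a causal 6 to 10 Hz filter. Raw windows ending at onset will test targeting, and those ending at 60 ms will exclude later activity, though they already contain the start of the large whisker response and may converge too. I'll also add the mean random-phase response to sham trials and run both pipelines. Convergence there would show that no reset is required.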